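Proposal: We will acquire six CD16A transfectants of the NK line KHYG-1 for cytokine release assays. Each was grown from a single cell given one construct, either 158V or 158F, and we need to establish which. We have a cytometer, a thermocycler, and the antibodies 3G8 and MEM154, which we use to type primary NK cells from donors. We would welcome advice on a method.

Review: Mixed cultures would be most readers' first concern, but single-cell origin and one construct per line answer it.

The harder issue is that your handiest test earned its reputation on a different sample. A detection step adequate for a large signal may miss a small one altogether. The moderate spin that pellets clusters of the enzyme CaMKII alpha leaves most beta clusters suspended, probably because they are smaller or looser, and beta then seems unable to cluster.

Your donor cells correspond to alpha. If the transfectants display much less receptor, V lines could escape detection by the V-selective MEM154, and their cytokine output would be credited to F. I can only suspect this in KHYG-1.

It does happen in NK-92, where 158V transfectants can be clearly 3G8-positive yet weak with MEM154 that types donors correctly, probably owing to low receptor density. Weak staining is thus no proof of F. I recommend 3G8 for expression and cDNA sequencing across residues 48 and 158 for assignment, with untransfected cells and a reaction omitting reverse transcriptase. To learn whether MEM154 works in your host, stain sequence-verified V and F lines matched for culture conditions and approximate 3G8 signal. Use it as supporting evidence only if they separate reproducibly.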